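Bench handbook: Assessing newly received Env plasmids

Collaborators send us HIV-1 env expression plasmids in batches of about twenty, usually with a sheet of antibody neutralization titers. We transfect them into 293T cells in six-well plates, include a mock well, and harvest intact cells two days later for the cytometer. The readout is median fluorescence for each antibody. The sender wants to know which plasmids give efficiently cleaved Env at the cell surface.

Never reject a plasmid on its VRC01/F105 ratio alone. The 197 glycan can hold both signals near background on a well-expressed, cleaved Env, even one that the sheet lists as neutralized by VRC01. Steps 1, 3 and 4 matter most.

1. Establish expression with both 2G12 and PGT121. They bind outside the CD4 binding site and largely ignore cleavage, but an isolate may lack either epitope.
2. Titrate PGT151 and PGT145, which depend on cleavage, and the non-neutralizers F105, b6 and 39F. Do not substitute PG9, which can bind uncleaved Env equally well. VRC01 and b12 only report epitope access.
3. Calculate (antibody − its mock)/(marker − its mock) for each antibody, so that every signal is judged against the amount of Env. No universal cutoffs exist, so derive them from known cleaved and uncleaved controls using the same marker.
4. Retain Envs with strong PGT151 and weak non-neutralizer binding, however dim VRC01 is. Reject strong non-neutralizer binders, which are uncleaved or open. Log expressed Envs binding neither as unresolved. PGT145 is only supportive, because some cleaved Envs lack its epitope.
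5. Run retained and unresolved Envs beside their own cleavage-defective mutants. Steady expression with increased non-neutralizer binding shows that those epitopes were present but concealed. The rise may be only about twofold.
6. Immunoprecipitate plasma membrane Env with a cleavage-independent antibody that recognizes the isolate, and blot it beside an uncleaved control. Require gp120 with little gp160. Shedding induced by soluble CD4 adds support but cannot give the cleaved fraction.
7. If a cleaved Env binds VRC01 poorly and has the 197 glycan, try N197D, which can restore staining. Verify closure through preserved quaternary antibody binding and low 17b binding.

The evidence covers only a narrow set of clade B Envs, so always run the blot. Test soluble versions separately.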